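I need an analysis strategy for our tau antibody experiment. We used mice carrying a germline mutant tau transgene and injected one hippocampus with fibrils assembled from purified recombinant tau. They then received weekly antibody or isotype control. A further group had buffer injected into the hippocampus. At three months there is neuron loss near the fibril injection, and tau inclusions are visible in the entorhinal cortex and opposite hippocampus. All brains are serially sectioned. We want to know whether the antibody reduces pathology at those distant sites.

You can use a standard comparison of treatment groups. Downstream labeling after neuron loss needs special controls when the toxic protein comes from an AAV, because disintegrating terminals may pass vector to their targets. In that setting, a treatment could appear to block spread merely by keeping axons intact. Your mice received purified fibrils and carry an inherited gene, so that route does not exist here.

I would proceed as follows.

1. Name one distant region as the primary outcome before counting. Define exclusions, such as a misplaced needle track, and have a colleague code the slides.

2. Select evenly spaced sections from a random starting point. Stain for pathological tau and a neuronal marker, including all three groups in every batch.

3. Count inclusion-bearing neurons and total neurons with fixed criteria. For each mouse and region, calculate burden as 100 × inclusion-bearing neurons / neurons examined.

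4. Use the buffer group to establish how much pathology this line develops unaided at that age. Burden above this level is attributable to seeding.

5. Estimate survival near the injection as 100 × injected-side count / opposite-side count. Because pathology reaches both sides, also compare absolute counts with the buffer group.

6. Compare antibody with isotype control, using one value per mouse and accounting for sex and staining batch. Report the difference with its confidence interval, and show survival beside it.

7. Confirm that the therapeutic antibody does not mask the epitope used for staining. A detection antibody against a separate site will help.

If distant burden is lower with treatment, report that the antibody reduced seeded tau pathology in connected regions. These counts will not tell you whether it neutralized the original inoculum or acted on later transmission, but they do answer the question you asked with the brains you already have.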